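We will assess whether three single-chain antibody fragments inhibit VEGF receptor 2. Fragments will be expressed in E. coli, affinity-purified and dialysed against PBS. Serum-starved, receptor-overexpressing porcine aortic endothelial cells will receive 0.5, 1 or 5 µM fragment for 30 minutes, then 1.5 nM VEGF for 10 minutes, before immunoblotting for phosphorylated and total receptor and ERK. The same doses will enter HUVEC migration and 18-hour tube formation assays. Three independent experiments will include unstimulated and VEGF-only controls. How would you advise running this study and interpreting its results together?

At 5 µM you are adding roughly 0.14 mg/mL of protein, so it is fair to ask whether cell damage could imitate inhibition. Dialysed antibody fragments are usually well tolerated at that level, however, and damage sufficient to suppress phosphorylation within 40 minutes should show as rounding, detachment or loss of total receptor and ERK. Toxicity is an unlikely explanation for reduced phosphorylation in an intact monolayer.

Endotoxin from E. coli matters more in the longer HUVEC assays, where it can alter migration and tube formation, but it is unlikely to block receptor phosphorylation within minutes. Measure it, remove it if necessary, and include an identically prepared nonbinding fragment at 5 µM.

I would run the study with that addition, equal PBS volumes, fragment-only wells and an 18-hour viability reading. Treat the ratio of phosphorylated to total receptor as primary, with ERK as downstream support. A dose-dependent fall, accompanied by migration and tube formation returning towards unstimulated levels in viable cells, supports VEGFR2 inhibition. ERK may fall less because the pathway amplifies residual signal. Reduced signalling alone suggests incomplete or short-lived blockade, while functional effects alone should not be attributed to the receptor until you have checked its phosphorylation in HUVECs.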